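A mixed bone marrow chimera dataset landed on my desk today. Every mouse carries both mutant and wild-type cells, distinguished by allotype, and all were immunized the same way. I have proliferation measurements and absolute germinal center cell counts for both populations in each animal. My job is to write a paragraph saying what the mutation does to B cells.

Most people would start with a paired test against the wild-type partners. But those partners compete with the mutants for help, so any gap could largely be their response.

I need parallel chimeras with wild-type littermate marrow replacing the mutant marrow and everything else matched. Then I can estimate mutant minus littermate, and partner minus partner, with confidence intervals across mice. I will use each population's own proliferation or count, since ratios hide who moved. Until those controls exist, my paragraph can report only a difference relative to competing wild-type cells.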